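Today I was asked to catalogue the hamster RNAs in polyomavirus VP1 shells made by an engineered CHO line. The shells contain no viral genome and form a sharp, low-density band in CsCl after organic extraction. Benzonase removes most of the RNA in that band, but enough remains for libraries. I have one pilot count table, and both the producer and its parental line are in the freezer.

I should thaw both lines. Surviving benzonase does not make RNA cargo, since capsid-free cells can leave resistant RNA at the same density. I will purify equal cell numbers side by side, three times, and take the parental fraction at precisely the shell band's height, even if I see nothing there. After identical digestion and sequencing, my candidates will be transcripts at least eightfold above that fraction, with adjusted p below 0.01 in edgeR. However plentiful rRNA is, without enrichment I can only report it as indistinguishable from background.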